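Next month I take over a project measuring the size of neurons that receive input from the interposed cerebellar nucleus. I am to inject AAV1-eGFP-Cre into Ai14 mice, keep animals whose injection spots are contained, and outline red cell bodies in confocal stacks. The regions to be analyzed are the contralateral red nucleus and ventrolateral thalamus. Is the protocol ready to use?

The thing to consider with this injection is that it tends to infect some parabrachial neurons directly, even when the spot looks contained. Because so little Cre switches on the reporter, that matters whenever someone wants to call an unexpected region with parabrachial input, such as reuniens or the amygdala, a cerebellar target. A claim like that needs inspection of the parabrachial nucleus and independent confirmation.

My measurements, though, come only from the red nucleus and ventrolateral thalamus. Conventional tracing already establishes strong cerebellar input to both, so I am not asking this virus to prove that either connection exists. A contained spot is enough for my purpose, and a second marker or a retrograde tracing series would not change how I interpret these regions.

I will verify placement and containment in each mouse, take stacks with the same settings throughout, and measure the labeled cell bodies. The protocol goes ahead as written, and I will report both populations as cerebellar targets.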